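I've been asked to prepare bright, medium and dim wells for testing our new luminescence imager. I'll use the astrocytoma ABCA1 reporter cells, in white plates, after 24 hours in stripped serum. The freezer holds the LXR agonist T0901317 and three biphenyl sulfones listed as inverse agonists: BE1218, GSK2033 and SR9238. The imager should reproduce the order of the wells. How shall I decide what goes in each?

The inventory seems to do the sorting for me, but that would mean taking the direction of a response from a category. A category records how something behaved in somebody's assay, and a common scaffold records how it was built. Similar molecules can still drive a receptor in opposite directions, probably by favouring different sets of helper proteins.

If I put all three sulfones in the dim wells, I expect one set to come out brighter than vehicle. In this reporter, GSK2033 and SR9238 suppress, whereas BE1218 is a partial agonist. I couldn't have worked that out from the structures, and I might blame a sound imager for scrambling the order. The BE1218 assignment rests on thin evidence and disagrees with earlier reports, so I won't simply relabel the tube either.

I'll assign wells from measured responses, since label and family don't fix the sign. On our established plate reader, I'll run curves for each ligand in these cells and this medium, with vehicle and T0901317. I'll stay at or below 1 µM, because SR9238 can give spurious nanoluciferase activation above that. After subtracting vehicle, I'll scale the T0901317 maximum to 100. Values near 100 at the working concentration go in the bright group, smaller positive values in the medium group, and negative values in the dim group. SRC1 recruitment to LXRβ can corroborate BE1218's placement, but its brightness must come from the cells.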